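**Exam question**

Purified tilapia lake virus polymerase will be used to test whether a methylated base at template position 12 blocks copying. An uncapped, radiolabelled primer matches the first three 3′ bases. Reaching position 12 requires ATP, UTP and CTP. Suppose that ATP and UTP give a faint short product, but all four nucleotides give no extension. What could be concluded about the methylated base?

**Model answer**

Completing the mixture adds potential users of a fixed resource. When users multiply, one may get too little to produce a signal. For example, a fungus grown thickly hardly shows the pigment induced by a nearby bacterium, possibly because each cell's share of inducer is too small.

Here the resource is the +1 site, which holds template base 2. Since base 3 is sequestered, the primer binds awkwardly and is probably outcompeted by CTP, the match for base 2. Copying would fail before reaching the modification, so calling it a block would be unjustified.

Pairing beyond +1 permits weak extension in a partial mix but can abolish it in a complete one, without detectable unprimed synthesis. The overlap should follow active-site position, whatever its stability. Repeat with a two-match primer and all four nucleotides on methylated and unmodified templates. A stop near position 12 on the methylated template alone would support a block.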